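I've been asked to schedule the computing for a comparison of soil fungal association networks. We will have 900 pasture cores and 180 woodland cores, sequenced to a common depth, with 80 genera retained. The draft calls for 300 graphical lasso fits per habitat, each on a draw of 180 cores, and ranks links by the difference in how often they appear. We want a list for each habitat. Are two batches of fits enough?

Uneven read depth would normally be my first worry, but both habitats will be sequenced to the same depth.

What holds me up is that the better-sampled group is never analysed at its real size. Any method that needs evidence to admit a link admits fewer when given fewer observations. Levelling the groups stops faint shared links from looking exclusive to the bigger one, but it also hides links that really are exclusive to it.

Here each pasture fit sees a fifth of the available cores. A real, modest pasture link might seldom be selected, score near zero and drop off our list. The woodland list is different: woodland keeps all its power, and shrinking pasture tends only to lower the frequency being subtracted.

In causal network searches, the lost signal usually outweighs the bias removed when seeking the larger group's edges, while matching ties or improves AUROC for the smaller group's. For graphical lasso on fungal abundances I can only suspect the same. I'll reserve time first to simulate networks with known differences at 900 and 180 cores, and compare both schemes by AUROC and precision-recall area in each direction.

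Unless that says otherwise, I need three batches of 300 fits: woodland bootstrapped at 180, pasture bootstrapped at 900, and pasture subsampled to 180 without replacement. Pasture links get ranked by full-size pasture frequency minus woodland frequency, and woodland links by woodland frequency minus subsampled pasture frequency.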